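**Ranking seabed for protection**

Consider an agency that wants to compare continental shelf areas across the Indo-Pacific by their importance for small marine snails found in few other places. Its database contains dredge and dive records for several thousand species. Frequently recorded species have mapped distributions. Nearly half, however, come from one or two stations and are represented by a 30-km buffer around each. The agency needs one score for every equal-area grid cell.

Score each cell as the sum of **1/(A + c)** over all species present, where A is range area. Begin with c = 60,000 km², roughly twenty times the area of one buffer.

The size of c matters most. A snail dredged once usually lives well beyond that station, so the conventional 1/A piles excessive weight wherever ships have sampled. It values that snail about fifty times as highly as a species spanning 150,000 km². Adding one buffer's area only halves the disparity, whereas adding 60,000 km² cuts it to about threefold.

Next, draw the best-scoring 10% of shelf for constants of 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Wide spacing is essential, because several small constants can agree simply by sharing artifacts. Adopt the first value at which most spots around individual stations disappear and compact, well-attested centers remain.

The suggested constant was judged by eye for land insects, and snails that disperse poorly may need less. State which areas change with c, and check the final pattern against a smoothed map of sampling records.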